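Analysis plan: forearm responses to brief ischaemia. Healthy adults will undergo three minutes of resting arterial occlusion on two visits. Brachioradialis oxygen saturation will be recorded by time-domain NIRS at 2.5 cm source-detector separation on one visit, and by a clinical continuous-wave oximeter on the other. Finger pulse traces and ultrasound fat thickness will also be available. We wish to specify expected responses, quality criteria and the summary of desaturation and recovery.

Expectations will be set separately for each instrument, because sampled volume and algorithm strongly affect reported slopes. Rates taken from continuous-wave work or calculated from oxygen consumption can overstate the time-domain fall more than twofold. Greater depth sensitivity does not justify expecting a steeper decline.

For time-domain recordings under about 4 mm of fat, we anticipate a baseline near 70% and a loss of about 4 percentage points per minute. Baseline minus rate times duration gives approximately 58% at release, if the slope persists. The clinical monitor may fall nearer 11 points per minute. These values have limited support and will be updated from pilot recordings.

Desaturation will be fitted over the first minute, and reoxygenation from release to the baseline crossing. Loss of the finger pulse will establish occlusion. No recording will be excluded solely for a shallow slope, and readings at a device's limits will be flagged.

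Results will be reported by instrument. Before any pooling, paired differences will be plotted against paired means throughout the test, since a small average bias can conceal saturation-dependent disagreement. Neither device will be treated as the gold standard.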